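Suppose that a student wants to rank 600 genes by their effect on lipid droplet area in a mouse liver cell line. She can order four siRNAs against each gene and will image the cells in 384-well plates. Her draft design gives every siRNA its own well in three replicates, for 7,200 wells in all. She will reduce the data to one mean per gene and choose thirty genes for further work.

**1. Which cheaper design should she consider?**

She could pool each gene's four siRNAs and run duplicates, using 1,200 wells. A pool can match the mean of four separate wells in agreement with independent reagents, and a third replicate adds little when two agree well.

**2. How can she tell whether it suits her cells?**

Findings vary among laboratories and may not carry over to mouse liver cells, so she should run a plateful of random genes both ways, in duplicate. She then correlates each format with averaged independent siRNAs from another vendor and bootstraps the difference over genes. A clear win for singles means using singles, while an interval that excludes a meaningful loss means using pools. An unclear result, or two correlations near zero, calls for more genes or reference sequences.

**3. Where should any saved wells go?**

They should go to different sequences. Repeating an siRNA repeats its off-target effects, so matching replicates cannot validate a gene. She should retest her thirty candidates with siRNAs that were not in the screen.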